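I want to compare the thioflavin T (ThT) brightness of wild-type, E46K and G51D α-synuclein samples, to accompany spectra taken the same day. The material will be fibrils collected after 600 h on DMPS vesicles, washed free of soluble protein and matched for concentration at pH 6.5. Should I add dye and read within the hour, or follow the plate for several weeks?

One prompt reading of both quick and sluggish variants can be unfair, because a sample that has yet to respond gets scored as one that cannot. When these proteins start out soluble on DMPS, the mutants can idle for 200–300 h before becoming at least 50 times brighter than wild type, so an early ranking comes out backwards.

That error needs a slow step between setting up the plate and the state you want to measure. Your fibrils will already exist, and all that remains is dye binding, which takes minutes. Weeks of recording would describe older material than your spectra do.

Take the first option. Add the same ThT concentration to every sample, subtract a dye-only blank, and read within the hour. Report the values as the brightness of fibrils collected at 600 h.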